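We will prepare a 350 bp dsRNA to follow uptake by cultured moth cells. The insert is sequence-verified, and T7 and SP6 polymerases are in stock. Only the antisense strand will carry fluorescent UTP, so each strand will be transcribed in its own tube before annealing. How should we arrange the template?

Review: Dye could hamper silencing, but you are measuring only uptake.

The obvious design reads one stretch of DNA from both ends. Enzymes travelling towards each other on a shared track can get in each other's way, which is probably why inward-facing T7 promoters give several times less dsRNA in one-tube synthesis than outward-facing promoters with a target copy each. Such interference needs both directions to be active at once, however. Your labelling scheme separates them, and with one kind of polymerase per tube, all traffic runs one way.

Use the ordinary arrangement, with a single insert between facing T7 and SP6 promoters. For each strand, linearize at the far end of the insert and transcribe with the matching enzyme. Then treat with DNase, purify, and anneal equimolar amounts.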